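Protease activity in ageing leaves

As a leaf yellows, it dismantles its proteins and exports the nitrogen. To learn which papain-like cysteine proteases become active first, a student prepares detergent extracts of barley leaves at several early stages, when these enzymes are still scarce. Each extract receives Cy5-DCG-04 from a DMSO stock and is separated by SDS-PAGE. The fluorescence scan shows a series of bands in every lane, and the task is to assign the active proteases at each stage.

A fluorescent band shows only that the probe has attached to a protein. Standard Cy5-DCG-04 is an ethyl ester, and where proteases are scarce, most of the bands it produces can be nonspecific. Living cells remove the ester with esterases, but extracts may do so poorly. The free acid is probably more selective because its carboxylate helps position it in the active site.

The probe should therefore be hydrolysed just before use. Incubate it at 100 µM in 10 mM NaOH and 10% DMSO for one hour, at room temperature in darkness. Longer exposure risks damaging the epoxide and dye. Dilute it to 1 µM in extract buffered with 50 mM sodium acetate, pH 5.5, and 2 mM DTT, and label for one hour in the dark.

Assign only bands suppressed by a 30-minute preincubation with 10 µM E-64. This control exposes background but cannot clear it away.

Evidence for the acid's advantage is qualitative and comes from malaria parasites. For barley, compare both forms on one gel at equal loads, with and without E-64.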